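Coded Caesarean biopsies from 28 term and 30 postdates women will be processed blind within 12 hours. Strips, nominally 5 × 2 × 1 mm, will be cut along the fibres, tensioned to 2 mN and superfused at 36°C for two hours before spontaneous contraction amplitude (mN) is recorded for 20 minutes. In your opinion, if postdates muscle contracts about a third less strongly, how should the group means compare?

Isometric strip recording was developed on smooth muscle that survives dissection, has aligned fibres and is thin enough to be supplied by diffusion. Pregnant myometrium meets these needs well. Its bundles can be followed during cutting, a 1 mm thickness is workable under superfusion, and it tolerates 12 hours of suitable storage. It also generates its own rhythm, usually within two hours.

Reporting raw force assumes that strips contain comparable amounts of muscle. Hand-cut strips vary, but mainly in ways that add scatter. To erase a one-third deficit, postdates strips would need about 50% more muscle in cross-section, which is implausible with blind cutting to common dimensions.

A fixed 2 mN preload also assumes similar passive stiffness, since otherwise the groups would sit at different points on their length-tension curves. Some variation is expected, but both groups supply late-pregnant muscle only a week or two apart, so a systematic shift large enough to hide the deficit is unlikely.

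The postdates mean should therefore be about two-thirds of the term mean, for example roughly 4 mN against 6 mN. Individual values will overlap considerably, but the method should reflect the true difference.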